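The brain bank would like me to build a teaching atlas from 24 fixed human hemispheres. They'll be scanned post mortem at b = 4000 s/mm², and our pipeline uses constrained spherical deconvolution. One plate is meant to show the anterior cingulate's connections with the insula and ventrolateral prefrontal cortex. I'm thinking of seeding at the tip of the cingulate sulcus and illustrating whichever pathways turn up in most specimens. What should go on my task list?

Drawing only what turns up could leave out a pathway. In living humans modeled with constant-solid-angle functions, dominant front-to-back orientations in deep frontal white matter often block these lateral routes. Whether the problem or its fix extends to fixed tissue, deconvolution and this b-value is unknown, so I'll check.

I'll track normally from a 5 mm seed and look for both routes, including the insular passage through the extreme capsule. If they're reliably there, I'll draw them.

If they aren't, my first attempt will be reweighting. I'll align the specimens in position and orientation, then compute each voxel's across-specimen standard deviation for every direction. In each specimen's own deep frontal white matter, I'll divide the amplitudes by those values, flooring the smallest divisors and restoring voxel totals. Then I'll retrack identically.

I'll keep that version if it beats simple flattening at favoring my targets over a lateral area that tracers show is weakly connected. In that case, the plate will show both reconstructions, with a caption crediting the connections to macaque tracing.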